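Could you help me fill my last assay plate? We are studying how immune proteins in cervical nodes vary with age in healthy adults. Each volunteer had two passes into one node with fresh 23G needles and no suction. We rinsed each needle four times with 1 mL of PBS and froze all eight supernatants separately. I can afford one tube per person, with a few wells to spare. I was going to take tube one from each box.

Take the second needle's first rinse instead. It usually yields more protein and varies less between people than the opening pass. Leave out later rinses, which would only dilute it, and keep reddish samples in the analysis.

Spend some spare wells on blood controls: fill an identical needle from the volunteer's fingertip, rinse with 1 mL of PBS, and process it likewise. Count proteins detected in the aspirate but absent from its control. Since this choice has limited support, check a few first-pass tubes on that count too.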